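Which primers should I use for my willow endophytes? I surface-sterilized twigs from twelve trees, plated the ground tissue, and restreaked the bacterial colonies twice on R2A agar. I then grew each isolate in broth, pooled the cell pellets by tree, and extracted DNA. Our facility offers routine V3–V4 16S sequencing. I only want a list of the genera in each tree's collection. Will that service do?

Best answer: Yes, order the routine service.

Endophyte projects run into trouble when DNA comes straight from plant tissue. Chloroplasts and mitochondria carry rRNA genes that general bacterial primers also copy, and these can take nearly all the reads. That calls for a pilot with chloroplast-discriminating V5–V7 primers and size selection, followed by host-matched blocking oligos if plant reads persist. Labs have mixed success with this, so anyone extracting from twigs should test it on their own material.

Your DNA, however, came from bacteria that were restreaked twice and grown in broth. The willow organelles were left behind, so a blocker would have nothing to block.

Submit the twelve pools with an extraction blank, and use the same primers and cycling conditions for all of them. Quality-filter the reads, remove chimeras, and assign genera against a 16S reference database. Look through the blank for contaminants, and confirm that each pool's rarefaction curve levels off. You can then report the genera you cultured from each tree.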